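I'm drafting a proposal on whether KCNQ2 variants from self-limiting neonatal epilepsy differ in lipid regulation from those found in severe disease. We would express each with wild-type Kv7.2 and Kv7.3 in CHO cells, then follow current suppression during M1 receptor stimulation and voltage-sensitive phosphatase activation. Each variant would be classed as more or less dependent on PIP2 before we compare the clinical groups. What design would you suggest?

Add absolute current density at +40 mV, with and without PIP5K to raise PIP2, for wild type and every variant. Confirm that wild-type current increases, and score decay and recovery separately.

Suppression alone could put variants in the wrong class. In your system, A337T and A337G lose current slowly on depletion despite needing extra PIP2, although other residues may behave differently.

Wherever a slow variant's small current catches up under PIP5K, carry it into the clinical comparison as having a higher requirement and a slowed response, with no affinity rank.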